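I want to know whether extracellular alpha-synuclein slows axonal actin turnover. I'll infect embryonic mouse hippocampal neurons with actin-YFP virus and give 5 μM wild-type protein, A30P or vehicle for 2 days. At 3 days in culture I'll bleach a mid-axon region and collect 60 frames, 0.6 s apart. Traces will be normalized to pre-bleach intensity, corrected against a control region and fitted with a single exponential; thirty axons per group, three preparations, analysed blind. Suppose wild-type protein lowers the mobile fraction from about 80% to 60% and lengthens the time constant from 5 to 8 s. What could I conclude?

Let's ask what differs between treated and vehicle axons besides actin turnover. Normalizing to pre-bleach intensity removes brightness differences, and the control region corrects for fading during imaging. Neither removes differences in monomer diffusion along the axon. For a bleached length of a few micrometres and a diffusion coefficient of a few square micrometres per second, we expect refilling in roughly a second or two. Longer regions or altered axon shape could shift the time constant, so we should match bleach length and calibre. But slower diffusion alone would not readily double the unrecovered fraction from 20% to 40%, provided we calculate it relative to the bleach depth.

Next, we might worry that one exponential blends fast and slow actin pools, and that the error differs between groups. We record for about 36 seconds, which is roughly seven time constants for vehicle and four and a half for treated axons. The fitted recoveries are therefore about 99% complete or better in both, so truncation of that component cannot explain a 20-point gap. A pool exchanging over minutes would look immobile, and a shift between pools could change the fitted time constant. Either would alter what the parameters mean, but the treated curves would still recover more slowly and less fully. Residuals and the raw late recovery will show whether a second component is needed.

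We can conclude that two days of extracellular wild-type alpha-synuclein slows axonal actin recovery and enlarges the pool that does not exchange within about half a minute, consistent with slower turnover and more stable filaments. We should treat 5 and 8 seconds as effective time constants, and we cannot infer direct binding to actin or a particular molecular step. Whether A30P shares the effect depends on its own comparison with wild type and vehicle.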